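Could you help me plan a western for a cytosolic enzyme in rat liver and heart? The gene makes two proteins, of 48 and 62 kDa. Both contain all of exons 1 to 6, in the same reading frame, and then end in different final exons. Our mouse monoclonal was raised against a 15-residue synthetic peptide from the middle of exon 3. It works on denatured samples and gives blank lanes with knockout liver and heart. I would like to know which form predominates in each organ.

Most people would run the two lysates side by side, assign the bands by size and compare their intensities, and that is the right approach here.

An antibody can miss a splice form when its immunogen reaches into sequence that only some forms carry, even if its label names a common domain. Your entire immunogen lies within exon 3, which encodes the same residues in both proteins. You can therefore expect it to recognize both, and you have no need to build tagged constructs or map the epitope.

1. Collect both organs from several animals and homogenize them cold, in the same buffer with protease inhibitors. This limits breakdown of the larger protein into fragments that could be confused with the smaller one.
2. Measure protein concentration, then heat the samples in reducing SDS sample buffer.
3. Run a dilution series of each lysate to find a load at which signal rises in proportion to input. This matters most for your question, because a saturated band understates the dominant form.
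4. Separate that amount on a 10% gel with a ladder, including knockout lysate if you have some left.
5. Transfer, and use a total protein stain to check that transfer is even across the 40 to 70 kDa region.
6. Block, incubate with the monoclonal at its established dilution, wash, add anti-mouse secondary, wash again and image.
7. Assign the bands near 48 and 62 kDa to the short and long forms, and subtract local background from each.
8. For every lane, calculate the long form's share as long signal divided by the sum of long and short signals. Summarize these shares by organ, treating each animal as a replicate.

A share consistently above one half means that the long form predominates. If either band is missing, report that form as below the detection limit in that organ.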